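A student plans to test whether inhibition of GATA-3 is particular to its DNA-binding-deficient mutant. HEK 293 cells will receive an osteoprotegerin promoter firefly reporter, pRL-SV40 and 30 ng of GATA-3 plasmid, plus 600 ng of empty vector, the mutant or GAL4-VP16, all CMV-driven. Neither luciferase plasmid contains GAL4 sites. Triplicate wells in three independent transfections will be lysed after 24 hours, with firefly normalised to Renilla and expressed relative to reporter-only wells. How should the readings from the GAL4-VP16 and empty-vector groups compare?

Let's follow the signal from DNA to ratio. Both groups receive the same amount of DNA and similar numbers of CMV promoters, so uptake and competition between promoters should be about matched. The difference begins when one plasmid makes GAL4-VP16.

With no GAL4 sites on the reporters, where does that protein go? It still enters the nucleus, where its activation domain can bind Mediator, general transcription factors and p300/CBP without being on DNA. This competition, called squelching, needs a strong activator in abundance. We have one of the strongest, expressed from CMV at twenty times the GATA-3 plasmid dose, so we should expect it to matter.

Our firefly signal can now be lost at two steps. The CMV promoter making GATA-3 needs that machinery, so we may get less GATA-3. Whatever GATA-3 is made then has fewer coactivators available at the osteoprotegerin promoter.

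Does Renilla correct this? Lysis and sampling losses affect both enzymes and cancel, but SV40 transcription can itself be squelched, by a different amount. For illustration, if firefly falls to 30% and Renilla to 60%, the ratio halves. If both halve, we see no change despite real inhibition, and if Renilla falls further, we see apparent stimulation. Dividing by reporter-only wells merely rescales these numbers.

So we should not expect GAL4-VP16 to behave like empty vector. Most likely raw firefly will be lower, Renilla will also fall, and normalised activation will be reduced, although the Renilla change could hide or reverse that. Such a drop would not show that the mutant acts nonspecifically. We should inspect both raw signals, check GATA-3 protein, and titrate the competitors with and without GATA-3, using the GAL4 DNA-binding domain alone as a more nearly inert control.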